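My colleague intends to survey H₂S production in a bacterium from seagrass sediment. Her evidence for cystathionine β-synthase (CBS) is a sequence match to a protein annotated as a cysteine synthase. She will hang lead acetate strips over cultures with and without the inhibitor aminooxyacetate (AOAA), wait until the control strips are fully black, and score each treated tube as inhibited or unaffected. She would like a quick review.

The scoring needs a third category, for more H₂S, and the strips must be read earlier. Against a fully black control, an increase would pass for no effect.

Cysteine synthases look like CBS but normally use up sulfide, and AOAA inhibits many enzymes that share their pyridoxal phosphate cofactor. In *Shewanella oneidensis* MR-1, which has similarly annotated homologs, 50 μM AOAA increases H₂S from aerobic LB cultures at 30°C, probably by blocking sulfide consumption by CysK. Deleting *cysK* increases it too. That response is not established for her sediment isolate, but a sequence match gives her no grounds to exclude it.

She should run paired cultures in her normal medium, try 50 μM first, read the strips before they saturate, and compare signal per unit of cell density. A darker treated strip that recurs is a real result. She can interpret it by testing a *cysK* deletion and its complement beside the wild type. I would approve the revised survey, with any claim that AOAA alone identifies CBS struck out.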